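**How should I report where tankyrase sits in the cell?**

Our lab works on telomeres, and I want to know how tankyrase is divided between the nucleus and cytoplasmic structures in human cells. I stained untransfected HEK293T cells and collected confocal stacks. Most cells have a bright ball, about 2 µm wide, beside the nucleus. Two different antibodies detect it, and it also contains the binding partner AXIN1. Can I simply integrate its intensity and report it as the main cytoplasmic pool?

**Best answer:** First co-stain for E1B-55k. HEK293 and HEK293T cells make this adenoviral protein, which can collect endogenous tankyrase, AXIN1, APC and DVL2 into a perinuclear aggregate, typically a single one of 1–4 µm. Good antibodies will detect it without any transfection. Segment E1B-55k in 3D, fill enclosed holes, and report the tankyrase inside separately. Labs differ in how clearly they see these bodies, and location alone proves nothing, so check whether yours disperse after E1B-55k knockdown. Before generalizing to human cells, repeat the measurement in a line lacking E1B-55k.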